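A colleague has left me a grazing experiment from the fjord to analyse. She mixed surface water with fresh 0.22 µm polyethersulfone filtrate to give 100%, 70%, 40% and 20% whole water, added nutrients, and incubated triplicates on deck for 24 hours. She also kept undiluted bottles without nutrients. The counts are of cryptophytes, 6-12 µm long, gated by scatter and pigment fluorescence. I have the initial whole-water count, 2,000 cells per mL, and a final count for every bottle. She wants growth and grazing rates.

There are no starting counts for the individual bottles, so I need to decide whether I can calculate them from the mixing proportions. That depends on whether the diluent contributed any of the cells being counted.

For total prokaryotes it would have. About a tenth of coastal prokaryotes pass this sort of membrane, mostly very small cells with a different taxonomic mix from those retained, and they noticeably raise the starting abundance in dilute bottles. These counts, however, are of cryptophytes dozens of times longer than the pore rating. An intact filter holds them back, and the bacteria that pass will not fall in a gate for large pigmented cells. The ordinary calculation is right.

1. I will calculate starting abundance as N₀ = D × 2,000, where D is the whole-water fraction. That gives 2,000, 1,400, 800 and 400 cells per mL.
2. I will calculate each bottle's apparent growth rate as k = ln(Nₜ/N₀)/t, using its final count and t = 1 day.
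3. I will plot k against D for the bottles with added nutrients, keeping replicates as separate points, and check that a straight line describes them reasonably well.
4. I will fit k = µ − gD. The intercept µ is growth with added nutrients and no grazers, and g is grazing mortality in undiluted water. Both will be reported with confidence intervals.
5. I will estimate growth at ambient nutrient levels by adding g to the mean k of the undiluted bottles that received no nutrients. If that is well below µ, nutrients were probably limiting.

I will also look at how many events were recorded for the 20% bottles, since they will have the most counting noise. Then I can send her the plot and the rates, with starting abundances taken directly from her mixing proportions.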